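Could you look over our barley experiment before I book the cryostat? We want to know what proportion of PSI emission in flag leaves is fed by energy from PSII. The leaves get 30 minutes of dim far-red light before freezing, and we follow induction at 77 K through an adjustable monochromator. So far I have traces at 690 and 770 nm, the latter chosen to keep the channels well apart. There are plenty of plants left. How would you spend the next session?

Spend it scanning Fv/Fm from 730 to 780 nm, and move your PSI channel to the lowest point, probably near 750 nm. By 770 nm, PSI emission has faded faster than PSII's extended tail. That strongly variable PSII light makes transfer look larger than it is.

Keep your pretreatment. Measure R = Fv/Fm in 10 nm steps, plus 690 nm, with replicates and a fresh, matched piece of leaf for every induction. Take an emission spectrum at Fm too.

Next, estimate the PSII contribution that survives at the minimum. Express its share as γ(λ) = (a + bλ)/Fm(λ), and adjust a, b and RI by least squares until γ·R690 + (1 − γ)·RI matches your 730–780 nm values. RI represents uncontaminated PSI and must fall below all of them. Require a reproduced trough and 0 ≤ γ ≤ R/R690.

The proportion you want is S = (R/R690 − γ)/(1 − γ), evaluated at the minimum. Because γ is inferred, try a slightly curved tail as well, and show how S varies between γ = 0 and 0.20.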